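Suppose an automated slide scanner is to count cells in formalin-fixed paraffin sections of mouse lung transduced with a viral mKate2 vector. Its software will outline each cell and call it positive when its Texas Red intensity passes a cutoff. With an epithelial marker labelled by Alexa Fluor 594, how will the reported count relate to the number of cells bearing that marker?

Most people would equate the two. However, mKate2 fluorescence survives this processing and enters the same channel.

Let S cells pass the cutoff through stain, R through reporter, and B through each independently. Assuming negligible autofluorescence, and that no cell passes only when two dim signals add:

Count = S + R − B.

The excess, R − B, comprises bright reporter cells lacking stain. Raising the cutoff also loses similarly bright stained cells.

Therefore, reserve Texas Red for mKate2, try Alexa Fluor 647, and check bleed-through and set cutoffs on matched, antibody-free sections with and without reporter.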